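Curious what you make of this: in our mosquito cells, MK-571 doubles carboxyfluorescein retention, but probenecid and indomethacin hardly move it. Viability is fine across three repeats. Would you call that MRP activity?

I'd call it MK-571-sensitive dye retention for now. An MRP-like transporter is the likeliest explanation, since carboxyfluorescein is an organic anion and a known MRP substrate, but MK-571 also affects other transporters and can't establish that alone.

The two negatives don't count heavily against it. These inhibitors were characterised mainly on mammalian proteins, and insect versions may differ in sensitivity. Underdosing is also easy: probenecid often needs 1 to 2.5 mM, and indomethacin, typically used at 50 to 100 µM, binds strongly to albumin. I'd retry both in serum-free saline, checking the pH after adding probenecid, alongside MK-571 at 1 to 50 µM.

The most useful next experiment separates efflux from loading. Assuming you use the diacetate, load one batch of cells, wash it cold, then split it into vehicle and inhibitors at the normal culture temperature. Measure cells and supernatant at 0, 15, 30 and 60 minutes, keeping one portion on ice to estimate leakage. If MK-571 slows both loss from the cells and appearance in the medium, it is inhibiting export. If the cells are brighter but release is unchanged, suspect a shift in intracellular pH, to which carboxyfluorescein is sensitive. Lysing the samples in the same buffer at about pH 8 removes that effect. Include MK-571 without dye to check background, and have a look under the microscope, since dye trapped in vesicles complicates the interpretation.

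If probenecid and indomethacin still do little, try higher doses and a brief parallel run at 37°C, since slow export at culture temperature can hide partial inhibition. Warming may not help in mosquito cells and can heat-stress them, so include vehicle at each temperature and recheck viability.

With dose-dependent inhibition of export, I'd be comfortable writing "MRP-like efflux", especially if it also holds for calcein, which is much less sensitive to pH. To name a transporter, knock down the most highly expressed ABCC genes, using two independent dsRNAs each. Greater retention with a smaller additional MK-571 effect would be convincing. If your cells are C6/36, use siRNAs or CRISPR, because their defective Dicer-2 makes long dsRNA a poor choice.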